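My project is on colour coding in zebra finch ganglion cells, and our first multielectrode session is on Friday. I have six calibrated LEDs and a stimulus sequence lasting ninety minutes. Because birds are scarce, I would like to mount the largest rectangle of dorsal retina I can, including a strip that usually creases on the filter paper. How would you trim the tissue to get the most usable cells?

Sacrifice the creased strip and the corners. Small injuries in bird retina can unleash spreading depression, a moving wave of depolarisation, so that extra area could cost you every cell's response. Corners are a common trigger in chicks, even with magnesium raised. Choose tissue that stayed flat throughout, and trim it to a smooth disc or oval before moving it, about 2–3 mm wide or smaller if needed. Draw its orientation, leaving the edge unnotched. Finches plausibly behave likewise, but that is unconfirmed, so look for a creeping milky front and retest flashes regularly.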